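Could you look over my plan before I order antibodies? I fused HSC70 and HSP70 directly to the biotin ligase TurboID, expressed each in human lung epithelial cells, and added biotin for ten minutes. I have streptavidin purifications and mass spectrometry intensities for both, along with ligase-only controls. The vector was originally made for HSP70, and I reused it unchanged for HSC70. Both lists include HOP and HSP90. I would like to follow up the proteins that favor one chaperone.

A partner is detected only if it survives in the cell until lysis. That becomes a concern when a bait traps partners through fused wild-type ubiquitin, whose lysine 48 probably invites degradation. Such a fusion can empty an HSC70 list while sparing HSP70, so those baits need K48R.

Your baits label with biotin and carry no fused ubiquitin, so keep your constructs. Test each against the ligase-only control at a 5% false discovery rate, compare the two after allowing for bait levels, and order antibodies for the differences that reproduce.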